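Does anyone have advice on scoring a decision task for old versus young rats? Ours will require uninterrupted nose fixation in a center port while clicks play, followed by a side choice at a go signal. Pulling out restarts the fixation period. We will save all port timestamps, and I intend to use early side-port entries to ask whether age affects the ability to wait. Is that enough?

Also count pre-signal exits followed by a return with no side visit, since entry counts cannot see them. Call these hold breaks, which presumes no motive.

In rats heavily exposed to ethanol prenatally, hold breaks increase without a clear rise in entries when leaving only pauses the timer. You are studying aging with a timer that restarts, so check their sensitivity by directly comparing the two standardized age effects, allowing for litter. Score both per trial, excluding correction trials, and commit to reporting both as main outcomes.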